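Does a missing signature mean a missing structure? Peptide β-sheets are usually recognised by an X-ray peak at 4.8 Å, but some give one near 6 Å instead, possibly owing to different packing. A rule learned from one form can thus give another form the wrong identity.

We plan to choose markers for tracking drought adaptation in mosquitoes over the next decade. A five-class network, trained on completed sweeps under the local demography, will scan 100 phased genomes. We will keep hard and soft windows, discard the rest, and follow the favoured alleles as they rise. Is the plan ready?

Here too, a rule learned on one form is applied to another, which it may misname.

| Peptides | Mosquitoes |
|---|---|
| Usual packing | Completed sweep |
| Altered packing | Allele still rising |
| "No sheets" | "No direct selection" |

The filter could discard the markers we most need. Partial hard sweeps can be labelled mostly linked, and seldom soft, despite perfect centring, probably because they resemble completed sweeps' flanks.

Before choosing markers, add partial hard, partial soft and their two linked classes, with around 2,000 simulations each and final frequencies of 0.20–0.99. The effect varies between labs, so compare both models on held-out simulations. Switch if nine classes recover most partial hard sweeps with little harm to the original five.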